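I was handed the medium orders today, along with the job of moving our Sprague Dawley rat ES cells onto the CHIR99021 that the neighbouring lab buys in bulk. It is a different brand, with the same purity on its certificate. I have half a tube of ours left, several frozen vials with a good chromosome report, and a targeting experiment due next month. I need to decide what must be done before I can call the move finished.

My first thought was a growth curve, but that could look perfect while aneuploidy doubles. Another brand can do that in about three passages, even with matching certificates. The evidence is slim, so I need my own counts, and the existing report only covers our brand. I'll keep the stock frozen, save the half tube as a control, and split one vial between brands. After at least three passages, I'll karyotype about 55 coded spreads from each. We move only if euploidy is high enough for injection and the difference's confidence interval excludes a drop we couldn't tolerate.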